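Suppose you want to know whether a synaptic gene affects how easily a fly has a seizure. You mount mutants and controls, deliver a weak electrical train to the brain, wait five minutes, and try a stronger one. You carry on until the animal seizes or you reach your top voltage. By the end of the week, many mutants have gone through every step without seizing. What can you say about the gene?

A quick verdict of "high threshold" could be wrong, because your weak trains may have protected those flies. That protection can apparently outlast five-minute rests and differ between genotypes. So randomly divide fresh flies of each genotype between your original ladder and one starting comfortably above the voltage where responders typically seize. Keep the top voltage the same, and compare the fractions seizing. Fixed thresholds predict matching fractions. Resistance that disappears with the high start points toward stimulation history. The evidence for this effect is thin, so check both mutant and control yourself.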